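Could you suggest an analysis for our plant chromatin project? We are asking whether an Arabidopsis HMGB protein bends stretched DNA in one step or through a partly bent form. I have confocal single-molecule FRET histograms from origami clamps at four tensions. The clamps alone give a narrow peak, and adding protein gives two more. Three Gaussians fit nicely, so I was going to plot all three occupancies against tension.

Before assigning three states, add HMGB to the same labelled DNA without origami. A middle population can require both protein and carrier, and neither your clean blank nor a good fit excludes that.

1. Record the free duplex with and without protein, keeping buffer, concentrations and burst selection unchanged. Take your peak assignments from it.
2. Cut the clamp's spring strand for a zero-force sample. Compare the middle density across tensions, another sequence and another bending protein.
3. If the duplex lacks it but every origami sample with protein shows it, model it as background. Estimate its area from normalised histograms with well-separated outer peaks, then fix that area in all origami fits with protein. A floating area can steal real signal.
4. Plot A_bent/(A_bent + A_unbent), using the other two areas. Check residuals, vary the fixed area, and report it as background inferred from controls.

If the duplex shows the middle peak too, or it follows tension or added factors, leave its area free. A partly bent form then remains a candidate, alongside dye effects and fast exchange.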